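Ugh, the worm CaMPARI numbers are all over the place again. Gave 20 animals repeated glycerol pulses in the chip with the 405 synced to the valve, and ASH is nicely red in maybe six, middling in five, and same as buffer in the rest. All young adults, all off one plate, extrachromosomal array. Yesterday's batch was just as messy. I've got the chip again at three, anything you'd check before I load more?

I'd check that glycerol actually reaches each nose while the 405 is on. Syncing to the valve doesn't guarantee that, and six good worms suggest the sensor is fine.

1. Run dye in the glycerol line with a worm loaded. Look for bubbles, a recessed nose and lag after switching, since viscous glycerol can unbalance the streams. Delay the light to match arrival, and check that the spot covers every head.
2. Plot your existing ASH ratios against green brightness. Arrays are mosaic, so if the failures are dim, preselect worms with clear, similar ASH expression. Score the ASH nearer the objective.
3. Plot them against loading order too. A decline suggests drifting flow or time off food, so pick each worm fresh.
4. Watch ASH green in three worms without the 405. It should dim with each glycerol pulse. If only the early pulses work, it's adapting, so use fewer, at least 30 to 60 seconds apart. Allow a minute or two under blue light first, because ASH responds to light itself.

If time is short, do the dye test and preselect, then interleave buffer controls given the same light. If well-placed worms still vary, try fresh 1 M glycerol as a positive control. If the scatter tracks expression, integrate the array.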